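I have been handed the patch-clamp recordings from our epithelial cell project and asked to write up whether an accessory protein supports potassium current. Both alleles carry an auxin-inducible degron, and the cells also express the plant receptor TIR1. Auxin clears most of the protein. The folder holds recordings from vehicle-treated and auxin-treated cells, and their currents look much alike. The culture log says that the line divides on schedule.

My first thought is to set vehicle to 100%, but that assumes the edited cells start out normal. Degrons can cause degradation without auxin, and the tag itself could interfere. A TetR-DOZI line kept on anhydrotetracycline has the same weakness: the supposed control may already be defective. Any shared loss would vanish from my ratio, and regular division tells me little about current.

I therefore need recordings from unedited parental cells, with vehicle and with auxin, under the same voltage protocol. I will keep everything as absolute current density, in pA/pF.

I will calculate B as edited over parental in vehicle, then W as auxin over vehicle in edited cells. If auxin leaves parental current alone, B × W is the fraction of normal current remaining. I want confidence intervals on each.

Should B be low, I can only write that the line is impaired and further degradation made no detectable difference. I could not say that normal abundance is unnecessary. I would then request a native-protein blot against the parent, independent clones, tagged cells lacking TIR1, and a knockout.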